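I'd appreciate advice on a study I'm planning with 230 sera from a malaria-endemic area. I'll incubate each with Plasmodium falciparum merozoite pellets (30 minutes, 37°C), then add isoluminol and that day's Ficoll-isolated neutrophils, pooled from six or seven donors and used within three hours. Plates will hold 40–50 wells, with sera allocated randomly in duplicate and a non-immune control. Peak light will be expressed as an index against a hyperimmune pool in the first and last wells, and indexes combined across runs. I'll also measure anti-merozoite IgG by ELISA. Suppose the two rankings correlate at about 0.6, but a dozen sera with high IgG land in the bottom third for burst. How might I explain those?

I'll follow the IgG from serum to light. First it must bind the pellet, and antibodies against internal proteins exposed in an ELISA extract may be left in solution. Bound IgG must then cluster Fc receptors, which IgG1 and IgG3 do much better than IgG2 or IgG4. The ELISA counts antibody lost at either step.

Next the signal passes through that day's neutrophils. Could a batch push high sera into the bottom third? It would have to shift them substantially relative to the reference. Pooling six or seven donors and normalising within plates should leave much smaller differences, and random allocation prevents systematic bias. Finally, cells could fade during plate loading, but short plates and bracketing reference wells limit and reveal that.

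At a correlation of 0.6, I would roughly expect eight or nine of 230 sera to fall in both the top IgG third and bottom burst third, so a dozen is unremarkable. My likeliest explanation is real variation in subclass, specificity and avidity, plus ordinary measurement scatter. I would confirm that they don't cluster by run, retest them with dilutions beside IgG-matched strong responders, and compare IgG1 and IgG3 binding to whole merozoites.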